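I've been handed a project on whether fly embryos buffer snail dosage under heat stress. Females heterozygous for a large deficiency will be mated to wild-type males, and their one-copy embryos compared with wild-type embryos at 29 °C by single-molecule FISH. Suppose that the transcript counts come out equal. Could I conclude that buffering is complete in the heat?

The groups would differ in more than the thing I mean to test. A broad lesion hits several functions, and the intended one gets credit for everything. Mice lacking sympathetic nerves can seem to have faulty heat-producing fat under anaesthesia, probably because their oxygen delivery suffers too.

Here the lesion reaches the mothers, who make eggs with many genes at half dose. Probably for that reason, a maternal deficiency can lift zygotic snail expression and disguise partial compensation as complete. I don't know the size of that effect in the heat, so equal counts would be provisional.

I'll run both cross directions at 29 °C. My estimate will come from deficiency fathers and wild-type mothers matching those of the controls, and I'll claim complete buffering only if that ratio is also convincingly close to one.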